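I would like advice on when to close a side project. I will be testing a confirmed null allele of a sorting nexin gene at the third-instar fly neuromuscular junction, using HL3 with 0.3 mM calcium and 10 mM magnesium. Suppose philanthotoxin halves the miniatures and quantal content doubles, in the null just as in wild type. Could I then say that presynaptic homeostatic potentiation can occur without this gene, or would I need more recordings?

The standard approach is to judge a gene from low-calcium recordings alone, and its weakness is that it can make a dispensable gene look essential. A mutant may induce potentiation, fail to express it at 0.3–0.5 mM, and still compensate completely at 1.5 mM. Anyone who sees a block should therefore repeat the assay at the higher concentration, without altering magnesium or recording technique, before claiming a requirement.

In the outcome you describe, however, the null compensates. There is no block to misread, and a synapse that potentiates without the gene has shown that it can do so. A higher-calcium series could not take that observation away.

Carry out the usual analysis. For each muscle, obtain quantal content by dividing the average evoked response by the average miniature, then compare treated and untreated muscles within each genotype. Doubled quantal content with halved miniatures is full compensation. With that result, write that the gene is dispensable for philanthotoxin-induced potentiation at 0.3 mM calcium, and close the project.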